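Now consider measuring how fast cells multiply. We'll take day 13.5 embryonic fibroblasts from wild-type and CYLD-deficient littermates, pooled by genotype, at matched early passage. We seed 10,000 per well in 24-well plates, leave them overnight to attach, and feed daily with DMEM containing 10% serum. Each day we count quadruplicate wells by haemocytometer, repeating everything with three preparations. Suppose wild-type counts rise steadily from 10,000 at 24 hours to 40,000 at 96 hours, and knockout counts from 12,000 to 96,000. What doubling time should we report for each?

If I picture one of these fibroblasts, it is trypsinized, settles, spreads and resumes cycling overnight. Might knockouts simply attach better? They could, since they are 20% ahead at 24 hours. But I am comparing each genotype with its own 24-hour count, so attachment cancels out. That head start cannot explain an eightfold rise against a fourfold one.

Over the next three days the cell gets fresh serum daily, so starvation is unlikely, but it does acquire neighbours. At 96,000 cells on about 1.9 cm², the knockouts reach roughly 50,000 per cm², where crowding might begin to slow them. I would look for a final-day bend in the log counts, though any slowing would understate their advantage, and nothing given suggests a plateau. The wild types rise steadily and are at early passage, so I have little reason to suspect much senescence.

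The interval is 72 hours, from hour 24 to hour 96. Wild-type cells double twice in that time and knockouts three times. I would report population doubling times of about 36 hours for wild type and 24 hours for CYLD-deficient cells.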